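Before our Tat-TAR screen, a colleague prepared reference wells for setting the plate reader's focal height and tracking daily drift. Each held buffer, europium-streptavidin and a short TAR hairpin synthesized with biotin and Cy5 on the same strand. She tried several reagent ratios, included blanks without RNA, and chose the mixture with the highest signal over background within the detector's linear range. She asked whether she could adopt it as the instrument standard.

Her choice is sound. Brightness misleads when FRET must report binding between separate Tat and TAR molecules. There, biotin-streavidin on either partner can give mostly nonspecific signal, so mutants and competitors should decide the format, favoring the dimmer FLAG-peptide, europium anti-FLAG and short Cy5-RNA.

Here, biotin and dye share one strand. Streptavidin capture is exactly what should produce the light, and there is no peptide-RNA interaction to displace. She should adopt the bright mixture, set the focal height and log its 665/615 ratio daily.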